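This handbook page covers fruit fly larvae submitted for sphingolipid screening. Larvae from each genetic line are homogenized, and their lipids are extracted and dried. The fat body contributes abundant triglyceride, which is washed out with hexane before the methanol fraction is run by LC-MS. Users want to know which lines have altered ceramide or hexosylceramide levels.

1. Prepare the methanol with precisely 2% water. Customary 95% methanol forfeits over half the ceramide signal obtainable with anhydrous solvent, across chain lengths, whereas this mixture forfeits about a quarter.
2. Spike larvae with deuterated ceramide before extracting, so that losses can be corrected.
3. Partition once, using 2 mL of hexane and 1 mL of the mixture. Most fat leaves, while hexosylceramides remain below. Further hexane washes should cost more ceramide.
4. Measure both layers from a larval pool first, because recovery in this material needs confirming.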